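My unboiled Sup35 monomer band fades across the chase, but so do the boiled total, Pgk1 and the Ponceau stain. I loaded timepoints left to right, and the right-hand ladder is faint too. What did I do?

Most likely you had an uneven transfer. The ladder never went through the chase, so if you loaded equal amounts on both sides, its fading along with Ponceau and Pgk1 points to poor transfer on the right. The usual cause is uneven contact from tired sponges or a warped cassette. Next would be a membrane that was incompletely wetted or partly above the buffer, then dirty or uneven plates if you use semi-dry.

If you still have the gel, Coomassie stain it. More protein left on the right confirms the problem. If that side is emptier, stain a fresh gel of the same samples without transferring it, to check loading.

Rerun the leftover samples with fresh sponges and filter paper. Equilibrate the gel for 10 minutes, wet the membrane fully (methanol first for PVDF), roll out each layer, and make sure the stack is snug and submerged. Check Ponceau before spending antibody, and borrow another cassette or apparatus if the gradient returns.

Load the timepoints in shuffled order, with each unboiled sample beside its boiled partner and time zero at both ends, so that position cannot mimic a trend. Don't try to rescue this blot by normalizing to Pgk1, since proteins of different sizes transfer differently. For now, it doesn't tell you whether the monomer changed.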